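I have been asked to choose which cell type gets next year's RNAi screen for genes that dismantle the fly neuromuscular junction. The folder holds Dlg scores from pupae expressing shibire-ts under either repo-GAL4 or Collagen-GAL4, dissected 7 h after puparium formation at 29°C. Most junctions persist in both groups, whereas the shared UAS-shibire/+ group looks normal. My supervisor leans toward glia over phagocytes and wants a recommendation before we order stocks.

My choice depends on how much arrest shibire adds in each tissue, and this folder cannot tell me. Each experimental group differs from the control by a driver as well as by shibire expression. With no effector at all, repo-GAL4 can stall roughly half to two-thirds of junctions, whereas Collagen-GAL4 tends to have little effect. Similar totals could therefore hide very different contributions. Worse, a screen built on that glial stock could make nearly every RNAi line look like a hit.

Before ordering, I will cross each driver to our background strain and repeat the shibire and UAS-only crosses alongside. Everything will grow at 18°C and move to 29°C as white prepupae. For each tissue I will take experimental arrest minus the higher of its two controls, with a confidence interval that groups junctions by animal.

Those rough baselines rest on little evidence, so our own values will decide. If repo-GAL4/+ is high, I will recommend a glial screen only once a quieter driver reproduces the effect.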